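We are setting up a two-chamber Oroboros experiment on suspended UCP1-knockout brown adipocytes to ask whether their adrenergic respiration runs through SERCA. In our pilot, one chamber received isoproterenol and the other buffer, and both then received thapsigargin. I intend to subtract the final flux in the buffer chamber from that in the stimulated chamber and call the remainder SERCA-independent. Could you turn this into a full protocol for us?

Subtracting an inhibitor-only chamber is common practice, but it assumes that drug and agonist effects add together. Thapsigargin can increase resting flux while leaving stimulated flux alone. The gap between your chambers would then narrow simply because the control rose, and adding the drug last does not prevent that. Build the experiment around each chamber's untreated flux.

1. Load equal cell numbers in medium with glucose and 2% fatty-acid-free albumin. Record a stable flux before any addition and call it B. This is the essential reading.
2. Give one chamber 5 μM thapsigargin and the other vehicle. Follow both for about an hour, reoxygenating as needed, to obtain D.
3. Give both 100 nM isoproterenol and record the peak, P.
4. Add oligomycin to see whether the response is ATP-linked, followed by antimycin A.
5. Repeat with independent preparations, plot the whole traces, and compare D − B, P − B and P − D between treatments.
6. From group means, compute the sensitive fraction as 1 − (P − B)thapsigargin / (P − B)vehicle.

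If D stays at B, the two baselines agree. If thapsigargin reduces P − D but preserves P − B, the apparent inhibition comes from the resting shift. Only a fall in P − B supports dependence, and you must still rule out toxicity.

Before accepting a negative result, test headroom with FCCP in a separate aliquot, since a respiratory ceiling could mask an effect. Compensation is also possible, and albumin may bind the drug, so confirm with SERCA2 knockdown and with 20 μM BAPTA-AM. Use combined ATGL and HSL inhibition as a positive control, which should remove most of the response.

Expect a SERCA fraction near zero in these cells. That expectation rests on limited work in mouse cultures, so let your own traces establish how the suspensions behave.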